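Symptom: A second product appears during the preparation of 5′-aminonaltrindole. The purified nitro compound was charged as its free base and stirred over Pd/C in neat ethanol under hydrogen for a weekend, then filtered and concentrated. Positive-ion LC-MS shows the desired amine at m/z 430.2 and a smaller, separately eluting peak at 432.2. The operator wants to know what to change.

Treat this as probable over-reduction. When such phenolic morphinans are hydrogenated in HCl buffer, an extra peak can be a chlorinated amine at +34 Da. A free base in ethanol has no chlorine source, however, so the ordinary reading holds. A separate peak at +2 Da fits the uptake of extra hydrogen, for example by opening of the ether bridge. Purify this batch and use NMR if you need the impurity's identity. Next time, keep the same solvent, monitor the reaction, and stop once the nitro compound and hydroxylamine are consumed.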